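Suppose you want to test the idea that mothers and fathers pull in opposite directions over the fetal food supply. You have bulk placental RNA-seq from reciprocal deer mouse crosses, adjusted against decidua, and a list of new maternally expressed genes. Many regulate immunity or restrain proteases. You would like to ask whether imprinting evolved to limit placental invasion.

Before you run an enrichment test, ask whose cells made those transcripts. When you lift off a placenta, a thin layer of the mother comes with it, the very layer that confronts invading trophoblast. Its genes could easily give you that same functional pattern.

Didn't the adjustment handle this? It subtracted average decidua, in which that layer is a tiny minority. A gene can look ordinary there, be scarce in blood, and still reach your sample mostly from maternal cells. If they supply half its transcripts, a biallelic gene reads 75% maternal, whichever way you cross the animals. Meanwhile, your genome-wide ratio looks perfect.

So first map each candidate with spatial single-cell data or in situ hybridization. If the bordering maternal cells express it, the bulk ratio cannot answer your question, even when trophoblast expresses it too. Next, count alleles in cultured trophoblast or cells of proven fetal genotype. Run your evolutionary test only on genes with established fetal bias. The others may yet be imprinted, but they cannot count as evidence.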